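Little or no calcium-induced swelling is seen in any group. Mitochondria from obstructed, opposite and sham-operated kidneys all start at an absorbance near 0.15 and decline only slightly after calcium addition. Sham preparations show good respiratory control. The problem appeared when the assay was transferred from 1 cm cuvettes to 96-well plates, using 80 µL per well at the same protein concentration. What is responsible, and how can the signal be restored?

The shorter light path is the likely cause. In a standard well, 80 µL is about 0.25 cm deep, so 0.15 corresponds to 0.6 in a cuvette, and the swelling signal also shrinks fourfold.

- Fill wells to 200 to 250 µL, or use 100 to 150 µL in half-area plates if material is scarce.
- Aim for a starting absorbance of 0.5 to 0.8 at 540 nm. If this requires more protein, keep calcium per milligram constant.
- Mix after adding calcium and read immediately.

Test sham mitochondria first, using alamethicin (about 10 µg/mL) to define maximal swelling. If only alamethicin works, titrate calcium upward with substrate and phosphate present, and check for EGTA carryover. Inhibition by 1 µM cyclosporin A confirms permeability transition.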